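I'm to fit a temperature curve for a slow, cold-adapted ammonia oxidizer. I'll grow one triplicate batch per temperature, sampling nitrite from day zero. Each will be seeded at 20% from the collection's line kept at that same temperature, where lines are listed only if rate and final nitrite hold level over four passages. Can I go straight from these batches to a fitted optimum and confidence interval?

Nitrite carried over with the inoculum won't be mistaken for production, since I'll measure it at the start.

A single batch covers few generations, and that can hide a gradual decline. Newly warmed cultures of such organisms can race ahead and then fade over later transfers, probably from accumulating damage, so the fitted peak lands too high.

For that to happen, the rates must still be changing with passage. My lines qualify by holding steady through four, and none will change temperature. Each batch just continues a stable series.

I'll take each bottle's exponential slope of ln(nitrite), fit the curve within the tested range, and report the optimum and its interval without further transfers.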